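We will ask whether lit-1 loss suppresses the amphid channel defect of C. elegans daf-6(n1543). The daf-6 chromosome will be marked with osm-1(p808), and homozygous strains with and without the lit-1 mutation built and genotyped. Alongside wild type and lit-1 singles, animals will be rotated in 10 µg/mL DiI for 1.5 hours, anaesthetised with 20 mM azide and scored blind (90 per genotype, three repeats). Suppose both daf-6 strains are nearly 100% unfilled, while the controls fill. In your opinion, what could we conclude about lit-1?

DiI filling requires both an open amphid channel, formed by the sheath and socket glia, and intact sensory cilia that reach the dye. Loss of daf-6 blocks the channel. A suppressor can restore filling by reopening it only if the neurons remain capable of taking up dye.

The marker therefore matters. The osm-1 gene encodes an intraflagellar transport component, IFT172, and osm-1(p808) homozygotes have severely shortened cilia and are themselves dye-filling defective. Both daf-6 strains carry this mutation, so both have a second, neuronal block to uptake. This is a strong defect, sufficient by itself to leave nearly every animal unfilled, and repairing the glial channel would not be expected to bypass it. The wild type and lit-1 singles lack the marker, so their filling shows only that the staining works and that lit-1 alone does not prevent it.

The two possibilities thus predict the same result. If lit-1 loss does not suppress daf-6, the animals remain unfilled. If it restores the channel completely, they still remain unfilled because of osm-1. An osm-1 single mutant and a lit-1; osm-1 double, both with normal daf-6, should expose this by also failing to fill.

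Nothing can be concluded about suppression from this result, and it should not be reported as evidence that lit-1 fails to suppress. The strains should be rebuilt without osm-1, following n1543 by PCR and sequencing or with a linked marker shown to leave dye filling intact. Filling in lit-1; daf-6 animals clearly above that in daf-6 alone would then indicate suppression. If the existing strains must be used, channel structure would need to be examined directly, for example by electron microscopy with osm-1 controls.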